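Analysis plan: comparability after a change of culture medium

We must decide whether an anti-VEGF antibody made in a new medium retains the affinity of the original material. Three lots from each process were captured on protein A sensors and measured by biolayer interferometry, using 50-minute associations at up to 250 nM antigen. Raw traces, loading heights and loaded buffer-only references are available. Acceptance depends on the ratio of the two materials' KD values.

The ratio will be calculated only after we establish that the curves reflect binding alone. Some antibodies detach from protein A faster when bound to antigen. A buffer-only reference misses this, so neither subtracting it nor dividing by its remaining fraction corrects the loss. Even beside a flat reference, a plateau may be binding balanced by detachment. Losing a tenth of a 5 nm load would erase half of a 1 nm antigen signal.

1. For each material, we will place equally loaded sensors in 250 nM VEGF, unrelated protein and buffer. An unrelated antibody will also be exposed to VEGF.
2. Recording will continue well beyond the plateau, for up to two hours.
3. We will examine raw traces. A fall faster than the reference, confined to the matching pair, will count as induced release, whether or not the trace crosses below the reference.
4. If either material shows release, all lots will be remeasured after covalent coupling to amine-reactive sensors. Shorter, more dilute associations would reduce the artifact but might not reach equilibrium.
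5. If neither does, ordinary referencing will stand, provided covalent coupling reproduces the curve shapes and constants.
6. The acceptance ratio will use the validated KD values, obtained in the same format for both materials.

Should affected capture curves need describing, we will approximate the subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t).

Here C is antigen concentration, Rm the loss-free amplitude, L the loading signal, kloss the complex's release rate and D the reference's decline. The association constant kon will be fitted, with the dissociation rate koff fixed from covalent data. Because this fit depends on starting values, it will serve only to compare curves and will not determine acceptance.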